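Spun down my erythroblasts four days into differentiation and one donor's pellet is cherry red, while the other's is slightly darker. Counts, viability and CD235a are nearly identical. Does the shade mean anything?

Probably not. With matching counts, viability and CD235a, a slightly darker pellet is normal variation, and red at day four tells you that both cultures are making hemoglobin.

The usual reasons for a difference in shade are harmless:

- Oxygenation changes the color. Cells that sit longer in a pellet use up the oxygen, and deoxygenated hemoglobin is darker.
- Donors hemoglobinize at slightly different rates. CD235a rises early and stays high, so it can look identical when one culture is a little ahead.
- Packing matters, since smaller cells or a tighter pellet can look deeper red.

I would carry on with both and feed as planned. If you're curious, resuspend equal cell numbers in fresh medium, mix gently in air, and spin them side by side. A difference that disappears was just oxygenation or packing.

If your experiment depends on the donors being at the same stage, add CD49d and Band 3 to your next flow panel, or make a cytospin. The more mature culture will have lower CD49d, higher Band 3 and smaller, more condensed nuclei.

The color worth following up is a distinct brown that persists after aeration, which suggests oxidized hemoglobin, especially alongside falling viability. In that case, change to fresh medium and recheck viability the next day.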